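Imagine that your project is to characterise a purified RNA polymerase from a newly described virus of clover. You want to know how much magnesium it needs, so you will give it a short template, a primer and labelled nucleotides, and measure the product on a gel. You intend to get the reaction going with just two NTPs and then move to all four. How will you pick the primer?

The usual route is to take the longer match and trust a partial-mix pilot, but that pilot can mislead. With Tilapia Lake Virus polymerase, an uncapped three-match primer extends weakly until CTP is included, and then gives nothing visible, whereas a two-match primer keeps working. That is one pair's repeated, unmeasured bands, and your enzyme may differ. So run both overlaps on one gel, without the nucleotide that pairs at the active site's +1 position, with rising amounts, and with all four. Compare total extended product. If both keep working, take either, and if only the three-match primer fails, take the shorter.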